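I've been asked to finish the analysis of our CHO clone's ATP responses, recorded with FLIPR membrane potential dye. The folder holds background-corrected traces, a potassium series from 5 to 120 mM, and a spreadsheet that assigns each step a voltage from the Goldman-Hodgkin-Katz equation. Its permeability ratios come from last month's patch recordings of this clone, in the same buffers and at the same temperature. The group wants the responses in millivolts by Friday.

A rushed conversion could understate every response if its permeabilities were borrowed. Overstated sodium and chloride terms squeeze the calculated voltage span, making the dye seem too sensitive, with an apparent charge magnitude of 1 or more instead of about 0.7.

Our ratios, though, were measured in this clone under matching conditions, so that concern doesn't apply. I'll keep the spreadsheet's voltages, regress ln(F/F0) on them, where F0 is baseline fluorescence, and divide each ATP response's ln(F/F0) by the slope to get millivolts.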